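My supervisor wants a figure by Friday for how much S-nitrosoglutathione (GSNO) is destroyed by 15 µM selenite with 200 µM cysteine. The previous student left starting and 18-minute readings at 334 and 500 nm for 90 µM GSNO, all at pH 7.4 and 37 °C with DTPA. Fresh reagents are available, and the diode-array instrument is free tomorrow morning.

Eighteen minutes is too late to trust. The GSNO probably vanished in about five, and secondary products could since have rebuilt enough absorbance to suggest that half remains, even with A500 subtracted.

Tomorrow I will rerun the mixture, capturing GSNO alone and then spectra 30 seconds apart for half an hour. My figure will come from the trough of A334 − A500, as (start − trough)/start. I will quote the trough's time, call the figure a lower bound if the curve rises again, and check that the 334 nm band has actually gone.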